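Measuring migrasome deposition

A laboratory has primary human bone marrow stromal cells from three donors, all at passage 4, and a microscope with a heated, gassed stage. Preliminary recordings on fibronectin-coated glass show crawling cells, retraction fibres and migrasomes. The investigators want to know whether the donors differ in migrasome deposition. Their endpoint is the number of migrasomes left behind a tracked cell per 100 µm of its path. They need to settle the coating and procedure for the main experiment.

Fibronectin is an appropriate coating for this work. The choice needs more thought when the aim is the highest total count per cell, because stromal cells also produce migrasomes while stationary, as their edges withdraw. A strongly adhesive surface such as poly-L-lysine can then yield more than one chosen to support crawling. Here, however, the endpoint is deposition along a travelled path. Stationary cells contribute nothing to it, so the usual migration substrate is the right one.

1. Coat the glass with fibronectin at the same density for every donor, such as 5 µg/cm². Multiply the density by the wetted area and divide by the coating volume to obtain the concentration. Covering 3 cm² with 0.5 mL requires 30 µg/mL.
2. Seed the cells in low-glucose DMEM with 10% fetal calf serum, sparsely enough that trails seldom cross.
3. Once the cells have spread, record their positions at regular intervals, using the same schedule for all donors.
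4. Fix with paraformaldehyde about 24 hours after seeding. Longer culture allows more migrasomes to detach, which makes them difficult to assign to a cell.
5. Stain with fluorescent wheat germ agglutinin, return to the recorded fields and image each trail in full. Because this stain labels membranes generally, confirm a subset of the structures with TSPAN4.
6. Count migrasomes along the trailing fibres, at their junctions and at their ends, including both small triangular and large rounded forms. List detached ones separately.
7. Divide each cell's count by its path length in micrometres and multiply by 100.
8. Repeat in three independent experiments, and examine whether the donor medians keep the same order.

Report path lengths alongside the normalised counts, so that readers can see how far each donor's cells travelled.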